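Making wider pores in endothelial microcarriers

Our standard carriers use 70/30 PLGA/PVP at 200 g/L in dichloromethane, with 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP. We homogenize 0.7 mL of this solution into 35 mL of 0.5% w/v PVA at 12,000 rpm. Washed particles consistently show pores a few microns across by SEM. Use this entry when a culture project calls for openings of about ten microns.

The 0.7 mL of oil in 35 mL of bath comes to 2% v/v, which is already where it should be. The ratio limits pore size in these emulsions when it is near 1%, at or below dichloromethane saturation, or when it reaches about 3% or more. This recipe lies in the favorable 2–2.5% range, and its micron-scale pores agree with that. Go ahead with the usual remedy of adding more porogen.

1. Prepare 50/50 and 40/60 PLGA/PVP solutions, plus the standard 70/30 as a reference. A larger PVP share widens pores, and 40/60 should give roughly ten microns or more.
2. Keep total polymer at 200 g/L so that only the blend changes. For 1 mL of 40/60 solution, use 80 mg of PLGA and 120 mg of PVP.
3. Inject 0.7 mL into 35 mL of PVA solution and homogenize at 12,000 rpm for one minute. These settings already work and need no adjustment.
4. Leave overnight at room temperature to evaporate the solvent, then freeze-dry and wash with water to clear PVP from the pores.
5. Sieve between 40 and 100 µm so that the blends are compared at similar particle sizes.
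6. Check PVP removal by FTIR and measure pores on several particles by SEM. The expected sizes rest on limited evidence, so choose the blend from your own images.
7. If the openings remain slightly narrow, etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold in water. Time this closely, because five minutes can destroy the cores.
8. Seed the chosen carriers and the standard ones, and count cells per particle, since cell loading is the purpose of the change.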